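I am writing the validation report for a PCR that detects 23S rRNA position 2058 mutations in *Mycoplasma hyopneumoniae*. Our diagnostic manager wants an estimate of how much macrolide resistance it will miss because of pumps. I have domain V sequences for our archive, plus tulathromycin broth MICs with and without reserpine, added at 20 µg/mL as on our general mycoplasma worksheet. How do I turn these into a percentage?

Your numerator needs new measurements. The worksheet's reserpine concentration holds back *M. hyopneumoniae* even without antibiotic, so poor growth may have been scored as restored susceptibility. No established correction rescues those readings, and halving the dose may not suffice.

Retest the resistant isolates with 5 µg/mL. Dilute 1 mg/mL reserpine in DMSO 1:100 into medium, and make that half of each 200 µL well. Strong responders can still show MICs hundreds of times lower.

That recommendation rests on one laboratory lineage, so give every isolate reserpine-only and 0.5% DMSO-only wells. They must change color together; otherwise, reduce the dose. For a susceptible strain and representative resistant ones, also require matching daily viable counts over four days.

Then count resistant isolates that are PCR-negative and whose MIC repeatedly falls at least fourfold. Divide by all resistant isolates tested, multiply by 100, and attach a binomial confidence interval. Label this "missed resistance with evidence of efflux." List PCR-negative nonresponders separately with their sequences, since reserpine may leave some pumps working.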